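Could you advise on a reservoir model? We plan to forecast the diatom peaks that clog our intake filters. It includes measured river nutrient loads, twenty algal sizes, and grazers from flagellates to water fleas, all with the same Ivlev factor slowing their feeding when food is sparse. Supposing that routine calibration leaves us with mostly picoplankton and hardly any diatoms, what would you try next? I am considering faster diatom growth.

Before touching growth, consider that your consumers differ enormously in size, yet lose their appetite on an identical schedule. Wherever rivals enjoy the same reprieve from predation, the one that thrives on the leanest resources is liable to keep the advantage.

Your picoplankton may be escaping the flagellates and tying up phosphorus. The model would then miss clogging episodes, and speeding up the diatoms could simply hide one error beneath another.

In ocean upwelling simulations, a common Ivlev factor can leave diatoms the rarest group, probably for this reason. A common sigmoid or fixed threshold can make chlorophyll plausible without bringing them back. Thresholds that climb with grazer volume can bring them back, although the evidence is slim and doesn't cover reservoirs.

As a test, assign each grazer T = 0.012·V^0.27 mmol C/m³, with V in µm³. Subtract T from its preference-weighted prey total, setting negative values to zero. Use that excess in both the saturating feeding term and the Ivlev factor, with an Ivlev constant of 1 m³/mmol C. Add runs with 0.025 and with one shared threshold, leaving growth rates untouched. If the refuge is responsible, the scaled runs should come closer to the seasonal diatom biomass at your intake.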